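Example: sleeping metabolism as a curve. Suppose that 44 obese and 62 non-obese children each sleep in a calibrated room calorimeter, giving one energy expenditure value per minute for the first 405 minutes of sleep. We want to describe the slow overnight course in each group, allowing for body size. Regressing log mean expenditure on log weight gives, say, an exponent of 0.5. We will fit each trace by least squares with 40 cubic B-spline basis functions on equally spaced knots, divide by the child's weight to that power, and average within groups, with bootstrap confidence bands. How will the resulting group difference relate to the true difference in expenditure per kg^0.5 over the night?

The estimated curve will be an essentially unbiased picture of the slow part of the true group difference in expenditure per kg^0.5. It will carry sampling error, and fluctuations lasting only a few minutes will be smoothed away.

We might wonder whether dividing by weight after smoothing gives a different answer from dividing first. It does not, because least-squares fitting on a fixed basis is linear: multiplying every observation by a constant multiplies the fitted curve by that constant. Each child's weight is a single number for the whole night. For a child weighing 49 kg, we can divide all 405 readings by 7 and then fit, or fit and then divide by 7, and the curves will be identical. The order could matter for a nonlinear step, such as taking logarithms of the traces, but here logarithms serve only to choose the exponent.

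The same argument applies to averaging. All children share the same time points and knots, so the difference between the two mean fitted curves is exactly the spline fit to the difference between the mean scaled raw traces. Its expected value is therefore the spline approximation to the true difference.

That approximation should be very good for our purpose. Forty cubic basis functions divide the 405 minutes into 37 intervals of about 11 minutes each, fine enough to follow the decline after sleep onset and variation over sleep cycles of roughly an hour or more. The average difference over the night is preserved exactly by the fit.

For the confidence bands, we resample whole children within each group, which retains the correlation between minutes. The pointwise standard error will be about 0.2 times the between-child standard deviation if the groups have similar spread, from the square root of 1/44 + 1/62. We can then read the curve directly as how much more or less energy the obese children expend per kg^0.5 at each stage of the night.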